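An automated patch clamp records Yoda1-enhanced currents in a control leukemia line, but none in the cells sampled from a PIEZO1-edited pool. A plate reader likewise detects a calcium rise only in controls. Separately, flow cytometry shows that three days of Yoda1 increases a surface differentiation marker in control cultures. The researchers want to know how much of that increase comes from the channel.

Currents and calcium record minutes of channel activity. The marker accumulates input from every route the compound engages over days, so it needs its own knockout measurement.

Suppose the channel multiplies marker abundance by C, and other routes independently multiply it by B. Relative to vehicle, controls change by C × B and true nulls by B. Logarithms make these contributions additive, leaving a retained share of log B / (log C + log B). In measurable terms:

R = log(treated/vehicle in knockout) / log(treated/vehicle in control).

Complete dependence gives zero, and independence gives one. Estimate R for every endpoint and dose from at least three independent, side-by-side experiments with time-matched vehicles. Test the genotype-by-treatment interaction within matched experiments. Report uncertainty, since a small denominator destabilizes R.

The derivation assumes true nulls. Functional cells in a pool also raise R, so an off-target interpretation requires validated null clones.

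PIEZO1 loss often eliminates even four-day effects, yet sometimes leaves much of a protein response. Findings vary between laboratories, so measure R in your own line.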